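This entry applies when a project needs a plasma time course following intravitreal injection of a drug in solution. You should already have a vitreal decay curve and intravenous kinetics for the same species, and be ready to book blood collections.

1. Simulate direct entry and passage through a transit compartment, because drug leaving the vitreous may reach blood much later. Try transit rates from one-third to three times the vitreal rate.
2. Sample densely from the first hour through three vitreal half-lives, with a tail to six. An expected 2-hour peak may arrive at 10–24 hours.
3. Fit the transit rate to these plasma data. Fix the vitreal and systemic rates, which were measured independently.
4. Check both curves against your samples, because evidence is mixed and some drugs peak early.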